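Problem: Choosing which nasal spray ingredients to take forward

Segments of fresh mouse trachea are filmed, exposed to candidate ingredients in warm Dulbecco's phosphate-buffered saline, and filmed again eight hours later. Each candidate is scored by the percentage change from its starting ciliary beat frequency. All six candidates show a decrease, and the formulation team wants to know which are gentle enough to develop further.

Likely cause: Cilia slow over hours in this glucose-free bath even without treatment, so the scores mix ingredient effects with the tissue's own decline.

Remedy: Repeat the screen in 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter. Use it from dissection onward at 37–37.5 °C, without added CO₂. It supports twelve hours of beating with no added calcium, magnesium or buffer, although ingredients whose action depends on calcium or controlled pH still need calcium or a buffer.

Change the scoring too. Untreated tissue speeds up by roughly a third in this bath, so an unchanged reading could conceal inhibition. Divide each treated frequency by that of an untreated segment from the same mouse at the same hour.

Before passing a candidate, count beating cells and track 1 µm beads, since a few survivors can beat normally while moving no fluid.

Verification: Support for this bath is slim and covers only frequency. Check flow, viability and pH in a full-length pilot beside L-15 with 10% fetal bovine serum.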